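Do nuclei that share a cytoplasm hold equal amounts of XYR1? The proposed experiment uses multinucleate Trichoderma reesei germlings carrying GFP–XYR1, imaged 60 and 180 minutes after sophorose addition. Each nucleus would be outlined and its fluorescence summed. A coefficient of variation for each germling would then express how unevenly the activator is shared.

Blot the imaged cultures with anti-GFP at both times before calling the spread XYR1 variation. Divide each harvest, extracting one portion normally and lysing the other straight away in hot SDS.

The reason follows from the signal. Each nucleus contributes intact fusion, A, plus any fluorescent fragments, B. Leaving noise aside, the variance across nuclei is Var(A) + Var(B) + 2Cov(A,B), and the mean is mean(A) + mean(B). Uneven fragments could create variation, while evenly spread fragments would shrink the coefficient of variation. Images cannot separate these terms, however dark the cytoplasm.

B might be substantial here. Over this interval, non-denaturing extracts lose full-length GFP–XYR1 and gain GFP-sized bands, while nuclei reportedly fluoresce intensely. Those fragments could have formed after harvest, which is what the SDS portion tests.

A blot pools all nuclei, so it cannot correct them individually. If both SDS lanes show mostly whole fusion, present your statistic as variation in XYR1. If fragments are still conspicuous, use the full-length band for whole-cell abundance and present the statistic as variation in GFP signal.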